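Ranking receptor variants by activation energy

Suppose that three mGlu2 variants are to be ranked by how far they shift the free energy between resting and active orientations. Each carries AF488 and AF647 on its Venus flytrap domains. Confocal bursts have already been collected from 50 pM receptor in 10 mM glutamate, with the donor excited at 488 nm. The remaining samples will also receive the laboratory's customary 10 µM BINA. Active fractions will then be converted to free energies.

The customary BINA dose is about to meet a blue laser. At 488 nm, BINA adds fluorescent background that can obscure bursts and distort the populations behind each energy. Reserve 10 µM for green excitation and use 1 µM here, which with saturating glutamate should preserve distinct bursts and full reorientation. Evidence for the background is qualitative, so inspect protein-free blanks. Check that both doses give equal active fractions for each variant using a green-excited reorientation sensor. Then subtract each condition's background, obtain the active fraction f, and calculate ΔG = −RT ln[f/(1 − f)].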